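When a protein is missing from its expected place, who moved it? In older cultured Toxoplasma cysts, it can be the microscopist. Detergent kept in all the staining buffers washes a membrane protein off the cyst's edge, mimicking relocation. A brief detergent pulse leaves it in place.

With ribosomes, it can be the biochemist. EDTA separates the two subunits by taking away magnesium, but it also slackens their RNA and frees certain proteins, which then appear not to belong. Each time, a routine ingredient reaches further than intended, and the frailest attachments go first.

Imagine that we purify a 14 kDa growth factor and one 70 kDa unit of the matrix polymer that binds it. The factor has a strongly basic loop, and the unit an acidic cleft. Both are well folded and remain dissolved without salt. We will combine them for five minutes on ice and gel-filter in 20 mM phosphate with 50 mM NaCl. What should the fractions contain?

Our overreaching ingredient is the salt. It is there to discourage sticking to the resin, but it also damps the attraction between loop and cleft. The factor may well be shed, like those cyst and ribosomal proteins, leaving us to deny a real interaction.

The dose is the surprise, and so far it rests on one pair: a complex active in medium can endure 5 mM NaCl but largely dissociate at 10 mM. Our phosphate alone adds over 40 mM of ionic strength. So dialyse and run in 20 mM HEPES, 5 mM NaCl, pH 7.2. Accept that unbound factor may stay on the resin, and look for both bands in the same fractions. Then seek confirmation with no column at all, using native mass spectrometry near 5 mM ammonium acetate.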